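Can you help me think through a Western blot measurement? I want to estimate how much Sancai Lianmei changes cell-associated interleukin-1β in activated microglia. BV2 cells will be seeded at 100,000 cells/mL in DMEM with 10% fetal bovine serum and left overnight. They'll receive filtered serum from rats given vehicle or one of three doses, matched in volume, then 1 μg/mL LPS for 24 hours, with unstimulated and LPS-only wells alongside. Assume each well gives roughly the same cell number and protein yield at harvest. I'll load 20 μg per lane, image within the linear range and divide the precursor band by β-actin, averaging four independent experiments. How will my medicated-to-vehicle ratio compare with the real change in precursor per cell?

Let's start with what an actin-normalised Western was built for: a soluble protein that stays inside cultured cells, measured against a reference that holds steady per cell. We need to check that BV2 cells and the interleukin-1β precursor fit that description.

First, could the medicated serum be poisoning the cells, so that a weaker band only looks anti-inflammatory? To distort our ratio much, it would have to kill or permeabilise a sizeable share of them. We would then expect fewer cells or less protein at harvest, and we are taking both as matched. Dead cells also tend to wash away, and we load equal protein from those that remain. Subtler stress might help explain why the precursor fell, but the fall per cell would still be real.

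Next, does our target stay in the lysate? The precursor, at roughly 31 to 35 kDa, has no signal peptide and accumulates in the cytosol. LPS mainly primes these cells, and extensive cleavage and release usually need a second trigger such as ATP. Any precursor that does leave is no longer cell-associated, so we are still measuring the quantity you asked about.

Finally, is actin steady? Activated microglia change shape, but that mostly rearranges actin, and a denaturing gel measures the total. Both sides of our comparison also receive LPS and the same volume of rat serum. With equal protein per cell, 20 μg represents about the same number of cells in each lane, and both bands are read in their linear range.

So we should expect the medicated-to-vehicle ratio to track the real change in precursor per cell, within ordinary blot scatter and with no substantial bias in either direction. A ratio of 0.5 would mean about half as much precursor per cell. We can run it as planned, using vehicle serum plus LPS as the denominator.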